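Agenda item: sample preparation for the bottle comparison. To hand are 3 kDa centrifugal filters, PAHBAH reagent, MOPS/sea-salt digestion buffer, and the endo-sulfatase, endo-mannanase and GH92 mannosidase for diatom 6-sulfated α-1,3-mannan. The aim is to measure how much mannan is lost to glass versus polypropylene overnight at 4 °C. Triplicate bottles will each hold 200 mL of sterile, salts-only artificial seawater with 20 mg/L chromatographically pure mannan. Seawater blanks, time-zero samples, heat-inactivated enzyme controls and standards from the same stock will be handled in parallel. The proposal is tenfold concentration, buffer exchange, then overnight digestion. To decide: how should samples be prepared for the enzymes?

At 20 mg/L, the mannan supplies roughly 80 µM of sugar units, depending on sulfation and counterions. Complete digestion would be detectable with PAHBAH, but a difference of ten percent between bottles would be a small signal. Tenfold concentration therefore helps, and the exchange puts every sample into the same buffer for both digestion and colour development.

The main question is whether the mannan in the bottles behaves like the mannan in the standards. Diatom polysaccharides can differ in chain length and sulfation between species and preparations, which could alter both filter retention and digestibility. Here everything comes from one pure stock. The walls might preferentially take up some chains, but a change in the remaining mixture large enough to distort the assay would probably require substantial adsorption, which is itself the effect being sought. Short chains may pass through the 3 kDa membrane, and some polymer may stick to it. Standards and time-zero samples go through the same handling, however, so those losses enter the calibration and should not be mistaken for loss to a bottle.

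Nor is there much room for the surrounding liquid to differ. Natural seawater would bring other polymers and possible enzyme inhibitors that concentrate alongside the mannan, but this water contains only salts, which pass through the filter. Sterility and the cold make biological consumption an implausible explanation for any loss. Calcium and magnesium can affect PAHBAH colour, but their final levels are set by the common digestion buffer. That buffer also retains sea salts, so these marine enzymes are not being moved into an unsuitably dilute medium. The sulfatase, mannanase and mannosidase match the substrate, while blanks and heat-inactivated controls account for background from the reagents and undigested polymer.

Prepare the samples as proposed. Concentrate tenfold on the 3 kDa filters, exchange into MOPS/sea-salt buffer, and digest overnight with all three enzymes, keeping the planned standards and controls in parallel.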